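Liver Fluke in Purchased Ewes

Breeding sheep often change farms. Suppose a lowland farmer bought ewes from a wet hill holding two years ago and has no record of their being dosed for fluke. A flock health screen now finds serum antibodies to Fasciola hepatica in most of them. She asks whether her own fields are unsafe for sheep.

These results cannot locate the infection. Flukes can live for years in untreated sheep, so parasites acquired on the hill could still be sustaining antibodies in much of the group.

Begin by listing where each group has grazed and any treatment given. Obtain numerical values from an ELISA validated for sheep, together with egg counts or coproantigen results, and compare purchased ewes with homebred animals sharing their fields. Positive faeces show live flukes without dating their arrival. In cattle, modest antibodies falling with age and scanty eggs suggest old infection, but that pattern has limited support and should not be assumed in sheep.

The deciding test is to follow seronegative homebred sheep, old enough to have lost maternal antibodies, through a season spent only on the home fields. Repeat serology in early winter and faecal tests towards spring. Seroconversion indicates local transmission and calls for flock-wide control. If they remain negative, treat the purchased ewes and repeat the check after an unusually wet year.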